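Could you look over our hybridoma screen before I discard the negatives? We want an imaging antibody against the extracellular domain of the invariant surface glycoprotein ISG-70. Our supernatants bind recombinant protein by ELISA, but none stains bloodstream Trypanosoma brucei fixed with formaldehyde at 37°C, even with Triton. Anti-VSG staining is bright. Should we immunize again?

Keep the clones and rescreen on cells chilled before fixation. Warm formaldehyde can hide ISG-70 even from good antibodies, probably by linking the overlying VSG into a detergent-resistant barrier. VSG itself stays accessible, so that control cannot warn you.

Add five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose) to the culture. Pellet at 4°C, then wash and resuspend in that cold buffer. Mix 1:1 with ice-cold 6% paraformaldehyde and hold at 0°C for 10 minutes. Wash twice, and judge your supernatants on these cells.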